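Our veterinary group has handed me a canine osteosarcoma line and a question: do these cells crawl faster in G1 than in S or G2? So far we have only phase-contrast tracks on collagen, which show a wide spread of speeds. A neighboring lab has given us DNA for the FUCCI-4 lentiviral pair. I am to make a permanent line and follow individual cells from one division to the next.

Which colors does this question need? Geminin, Cdt1 and SLBP cover all of interphase. The fourth, H1-Maroon1, is tempting as a tracking label because it never switches off. However, carrying it stably can hold back proliferation in human U2OS cells. Support for that is slim, and dog cells may differ, but I gain too little from the marker to take the risk.

I'll drop it from the SLBP vector before making virus, by EcoRI digestion and backbone religation, checking the map beforehand and the junction afterward. Separate neomycin and hygromycin markers will let me recover cells carrying both vectors. For tracking, I can merge the three channels and inspect each division by eye, since nuclei may be missed there.

At the sorter, my G1 cells should have low Geminin and middling Cdt1 and SLBP. Cells blazing in both are often resting or senescent, and their movement would contaminate my G1 speeds, so I'll exclude them.

As this is another species, I'll verify the gates by DNA content, compare doubling time with untransduced cells and run one full-length pilot.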